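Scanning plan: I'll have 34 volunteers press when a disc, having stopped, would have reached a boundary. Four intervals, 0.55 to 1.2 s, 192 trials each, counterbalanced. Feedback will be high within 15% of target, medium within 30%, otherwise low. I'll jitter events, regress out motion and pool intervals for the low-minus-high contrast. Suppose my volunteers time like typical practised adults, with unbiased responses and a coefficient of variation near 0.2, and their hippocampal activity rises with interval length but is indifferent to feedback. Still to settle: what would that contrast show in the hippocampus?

Interval timing is approximately scalar, meaning that the spread of responses grows in proportion to the interval. With a coefficient of variation of 0.2, the standard deviation is about 110 ms at 0.55 s and 240 ms at 1.2 s.

Could the larger errors put more long trials in the low-feedback bin, letting duration masquerade as feedback? They would with windows fixed in milliseconds, but mine scale with the target too. At every interval, the 15% boundary lies 0.75 standard deviations from the target and the 30% boundary lies 1.5 away. Assuming roughly normal, unbiased responses, I should get about 55% high, 32% medium and 13% low feedback throughout. That is roughly 105 high and 26 low trials per interval per volunteer.

The pooled low and high bins therefore contain the same mixture of intervals, and of any disc speeds tied to them, so duration-related activity subtracts out. Early and late misses are about equally common, so mean produced duration also matches. Chance imbalances in individuals will have no consistent direction across 34 people.

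The low-minus-high contrast should be approximately zero in the hippocampus, with no reliable group effect. Its rise with interval length would appear in a separate duration analysis, and I can pool the intervals as planned.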